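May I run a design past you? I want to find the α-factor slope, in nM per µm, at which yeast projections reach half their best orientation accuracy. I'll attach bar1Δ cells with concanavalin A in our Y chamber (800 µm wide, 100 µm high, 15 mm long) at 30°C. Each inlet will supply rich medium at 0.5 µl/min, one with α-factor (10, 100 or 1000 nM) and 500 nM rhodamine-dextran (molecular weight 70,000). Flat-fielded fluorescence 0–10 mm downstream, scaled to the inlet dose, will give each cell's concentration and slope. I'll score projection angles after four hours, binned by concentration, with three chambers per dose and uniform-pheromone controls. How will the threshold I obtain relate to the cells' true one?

Your calibration depends on the dextran spreading as far as the pheromone, so it is worth comparing them. α-Factor is about 1.7 kDa, with a diffusion coefficient of roughly 300 µm²/s, against roughly 40 µm²/s for 70 kDa dextran. Your combined flow gives a mean speed of about 210 µm/s, so fluid reaches 10 mm in about 48 seconds. By then the diffusion length, √(2Dt), is roughly 170 µm for pheromone but only 60 µm for dextran. Running for four hours will not close that gap, because residence time sets the steady profile.

At the midline, both are at half their inlet concentration, but the dextran slope is steeper by the square root of the diffusivity ratio, roughly 2.7-fold, along most of the imaged length. Further out, the error reverses. At 10 mm, the crossover lies about 95 µm from the midline, and by 200 µm the tracer looks almost flat while the pheromone retains half its peak slope. On the low side there, cells see about 12% of the inlet dose while you would assign them almost none.

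Your concentration bins will therefore also be wrong. With 1000 nM at the inlet, some cells assigned a few nanomolar will have nearly saturated receptors and orient poorly. Neither flat-fielding nor uniform-pheromone controls will correct this.

For cells in the central band, where you can measure the fluorescence gradient well, expect a threshold roughly two to three times too high, making them seem less sensitive than they are. Including flank cells that orient in apparently flat fields could pull the fit below the true value, so no single correction will rescue a pooled threshold. Use a tracer of similar diffusivity, such as 3 kDa dextran, or fit a flow and diffusion model to your images and recalculate each cell's concentration and slope with α-factor's diffusivity.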